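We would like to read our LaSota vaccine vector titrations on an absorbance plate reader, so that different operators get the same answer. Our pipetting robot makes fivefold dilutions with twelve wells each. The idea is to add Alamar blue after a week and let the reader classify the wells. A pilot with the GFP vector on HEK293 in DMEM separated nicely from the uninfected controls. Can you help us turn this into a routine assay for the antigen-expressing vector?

Settle the cells and medium first. The dye reports lost metabolic activity, so infected wells that remain largely healthy can pass as negative on a reader, just as they do by eye. Your pilot only shows that the GFP construct damages HEK293 enough. The vaccine may round just a few cells there, which would make its titer read low, and DF-1 may show no visible effect. Start with adherent Vero in serum-free VP-SFM, where damage tends to be clearer and earlier.

1. Dispense 15,000 Vero cells per well in 100 µL of VP-SFM supplemented with glutamine.
2. On the next day, have the robot replace the medium with 100 µL of diluted vector containing 1 µg/mL TPCK-trypsin. Put trypsin-matched mocks and a known positive of the actual vaccine on each plate.
3. Incubate at 37°C. Inspect on days 4 and 7 for clusters of rounded cells or disrupted monolayers that mocks do not show. The clusters may be smaller than your reporter's.
4. After the last inspection, add 100 µL of Alamar blue diluted 1:10 in PBS. Wait four hours, then subtract absorbance at 600 nm from absorbance at 570 nm.
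5. Place the cutoff below every mock value. Infected wells stay blue and fall beneath it.
6. Compute log10(TCID50/mL) = x + 0.699(S − 0.5) + 1, which accounts for fivefold steps and a 0.1 mL inoculum. Take x as the log10 reciprocal of the last dilution with all twelve wells positive. Obtain S by adding the positive fractions from that dilution onward, counting it too.

There is too little evidence to assume that dye and visual calls are equivalent, or that Vero is best for every construct. Before going routine, run one vaccine stock on triplicate plates across your candidate cells and media, using both readouts. Keep the combination with distinct, early damage, the highest titer and healthy mocks. Neither readout confirms antigen expression, so test that separately.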